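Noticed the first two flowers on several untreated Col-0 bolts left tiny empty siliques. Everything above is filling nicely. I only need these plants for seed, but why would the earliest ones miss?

That's normal for Col-0. The first two or three flowers on the main stem often set little or no seed, and with everything above them filling, your plants are fine.

The usual reason is that they fail to pollinate themselves. Selfing depends on the anthers reaching the stigma and shedding pollen at the right moment, and the earliest flowers often have short stamens or shed little pollen, or shed it late. Silique growth depends on signals from fertilised ovules, so an unpollinated pistil stays as a tiny stub. Those two won't fill now, but you have lost only about a hundred seeds from a plant that will make thousands, and there's no need to remove them.

For a good harvest:

- Keep watering while the plants flower and the siliques fill, and hold them at about 20 to 22 °C, since heat and drought both reduce seed set.
- Stake or sleeve them before they tangle with other lines, and leave the side branches on, because they supply much of the yield.
- Stop watering once flowering has finished and most siliques are yellowing. Bag the shoots in paper as the lowest ones brown, since they shatter easily.
- Let the cut stems dry for one to two weeks, then sieve the seed and store it cool and dry.

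If you want to sow the new seed straight away, give it three or four days moist at 4 °C to even out germination.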